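An electrophysiologist would naturally assume that a clean recording shows a synapse's own strength. Yet I read that connections from rat layer 5A pyramidal cells onto fast-spiking interneurons grow stronger while the sending cell is recorded, possibly because the pipette drains a buffer that limits release. So an instrument can mislead by making its subject work better, which I'd never think to check.

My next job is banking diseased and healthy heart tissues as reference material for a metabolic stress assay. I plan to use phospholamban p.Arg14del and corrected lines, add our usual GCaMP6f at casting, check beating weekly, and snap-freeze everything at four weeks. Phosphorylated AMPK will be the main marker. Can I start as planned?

Every reference sample would have spent its life with a monitor acting inside it. The sensor is my pipette, and weeks of culture are my recording time. The mechanism differs, since I'd be adding a buffer, but GCaMP6f does lower metabolic stress and raise force in these mutants, probably by binding calcium. Controls weaken slightly. My diseased standard would be too healthy, and unlike a synapse recording, a frozen endpoint offers no early reading to fall back on.

I'd be banking partly treated disease, so the standards must come from untransduced tissues. I'll split both lines into untransduced, empty-vector and sensor arms, eight tissues each, with equal vector doses and independent repeat batches. Beating can be checked from post movement. I'll compare force and phosphorylated AMPK across arms, and store the sensor tissues separately, labelled as treated.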